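Seeing third molars longer than a growth model predicts, you might call them oversized. Measure crown area, however, and the same teeth may be undersized, because width changes differently along the row. The confident verdict belonged to one way of measuring.

A survival curve can mislead too. In one group of mice, a treatment may appear decisively to slow aging, while in another it extends life without clearly doing so. Probably the curve's parameters trade off as husbandry alters the timing of deaths. In both examples, uncertainty calculated inside one setup leaves out what happens when the setup changes.

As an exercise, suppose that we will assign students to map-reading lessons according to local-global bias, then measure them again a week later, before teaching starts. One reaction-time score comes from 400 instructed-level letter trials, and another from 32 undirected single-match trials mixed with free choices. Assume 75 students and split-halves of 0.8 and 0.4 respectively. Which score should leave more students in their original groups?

To solve this, ask what the halves have in common. They come from one day, just as the earlier verdicts came from one measure or one cohort. Classifications may therefore be less secure than 0.8 suggests. As with the mice, the test is a fresh occasion, since rescoring the same data cannot supply one.

Which task suffers more is an empirical matter, and the expected winner is matching, contrary to the split-halves. Letter bias retests around 0.3-0.4 even with many trials, probably because it partly reflects momentary state. Matching can retest near 0.7, though this is less well established for reaction times.

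Do not reject that forecast as exceeding a ceiling. Correcting 0.4 by 2h/(1+h) gives 0.57, with a 95% interval of about 0.3-0.75. Predict 0.6-0.7 tentatively, and compare the two retest correlations, bootstrapping students, before finalising the groups.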